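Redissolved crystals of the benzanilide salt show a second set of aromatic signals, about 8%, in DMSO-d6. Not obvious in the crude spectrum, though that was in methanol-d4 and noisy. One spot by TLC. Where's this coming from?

Most likely it's a real impurity, either carried through unseen or formed by amide hydrolysis during crystallisation. A noisy spectrum easily hides 8%, and TLC can miss ionic or co-running material. Rotamers are a serious candidate mainly if the amide is tertiary, since secondary benzanilides are overwhelmingly trans.

Run LC-MS and rerun the crude properly in DMSO-d6 to see whether it was already there. Then spike your sample with the parent aniline and benzoic acid in turn, watching which minor peaks grow. If neither matches, warm a fresh sample to 80 to 100 °C. Reversible coalescence indicates conformers, which need no purification.

For an impurity, purify the neutral amide, remake the salt without excess acid or base, and crystallise promptly from dry solvent.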